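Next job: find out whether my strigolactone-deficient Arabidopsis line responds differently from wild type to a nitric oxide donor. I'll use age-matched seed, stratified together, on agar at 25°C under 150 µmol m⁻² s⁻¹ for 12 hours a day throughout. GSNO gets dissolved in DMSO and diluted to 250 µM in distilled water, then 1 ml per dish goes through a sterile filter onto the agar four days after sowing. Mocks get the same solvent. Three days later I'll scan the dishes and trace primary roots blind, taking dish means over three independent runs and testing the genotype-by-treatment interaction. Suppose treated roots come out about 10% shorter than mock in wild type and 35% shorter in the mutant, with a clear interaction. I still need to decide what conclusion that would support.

The exposure your seedlings get will differ from the nominal one. A millilitre spreading into roughly 25 ml of agar falls from 250 µM towards 10 µM, and GSNO decomposes in the light, so the roots receive a declining pulse. However, light-driven breakdown is one of the ways it releases nitric oxide, and both genotypes get the same pulse. A fading dose would make a negative result hard to read, but it wouldn't create a 10% versus 35% difference.

I also considered whether the lines' growth patterns could produce the interaction, since final length includes four days of growth before treatment. If the mutant germinated much later, more of its root would form under treatment, and equal sensitivity would look unequal. To explain your result, though, that share would have to be 3.5 times the wild type's. Wild-type roots probably make roughly half their length in those last three days, so there isn't room for such a difference, especially with matched seed stratified together. Comparing each line with its own mock also accounts for a simple difference in root size.

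Finally, GSNO yields oxidised glutathione and nitrite, which the solvent mock lacks. At roughly ten micromolar or less after dispersal, these are unlikely to shorten roots by a third. A light-decomposed GSNO control would be useful if you later want to attribute the effect specifically to nitric oxide, but your comparison of responses to the donor doesn't depend on it.

You could conclude that the strigolactone-deficient line is more sensitive than wild type to inhibition of primary root growth by GSNO under these conditions. Report the 35% and 10% reductions with the interaction estimate, and describe the dose as a single 1 ml application of 250 µM. The result is consistent with strigolactone buffering the root's response to nitric oxide, a mechanism you could follow up with GR24 rescue or a second allele.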